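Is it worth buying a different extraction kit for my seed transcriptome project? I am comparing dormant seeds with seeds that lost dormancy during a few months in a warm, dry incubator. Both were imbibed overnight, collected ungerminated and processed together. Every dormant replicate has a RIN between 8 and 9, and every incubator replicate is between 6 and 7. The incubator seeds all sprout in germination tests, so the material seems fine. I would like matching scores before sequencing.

A new kit is unlikely to help. Your good controls and consistent replicates suggest that afterripening itself lowered the RIN. Seeds can lose around two units this way and still germinate perfectly, with the difference persisting after they take up water. How much this varies among species is poorly known, so go by your paired measurements.

Keep these samples, get the facility's agreement to run RINs around 6, and choose one library preparation suited to that quality for everything. Report RIN as confounded with dormancy, and avoid simply regressing it out, which can discard genuine signal.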